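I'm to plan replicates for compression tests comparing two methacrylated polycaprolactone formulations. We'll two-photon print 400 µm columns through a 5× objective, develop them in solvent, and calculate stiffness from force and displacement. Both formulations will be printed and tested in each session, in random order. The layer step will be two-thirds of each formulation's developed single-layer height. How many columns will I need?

Day-to-day drift is the usual concern, but sharing sessions and randomising the order takes care of it.

I'm less comfortable that the recipe for a stack comes from the dimensions of one slice. Dimensions say where material remains, and little about whether it can hold on to more material. If the contacts are weak, washing damages every copy, and averaging can't remove the damage.

My contacts would be the ends of long voxels, which may be undercured. Columns could shrink or partly separate, so a formulation with poorer joints might look intrinsically softer. More replicates would only make me surer of the wrong interpretation.

I don't know that this happens in our formulations. But in the related lactide-caprolactone resin at 4×, the workable step is about a fifth of the single-layer estimate, probably because only voxel cores cure strongly. Neither a stronger beam nor a slower scan fixes an excessive step there.

So the sample size has to wait. For each formulation, I'll print 400 µm blocks with steps ranging from the planned one to below a tenth of it, develop them as usual, and plot side-view height over design height. I'll pick the widest step that reliably leaves both intact and near size, then speed up the scan while that remains true. Pilot columns made at those settings will give me the variance for choosing the number of replicates.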